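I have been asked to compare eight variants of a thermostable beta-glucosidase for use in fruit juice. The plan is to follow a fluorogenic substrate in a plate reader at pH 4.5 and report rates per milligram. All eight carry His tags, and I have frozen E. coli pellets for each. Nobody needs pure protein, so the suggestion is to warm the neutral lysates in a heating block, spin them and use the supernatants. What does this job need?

It needs enzyme that stays dissolved at pH 4.5, and surviving heat at neutral pH does not establish that. A heat-enriched preparation can largely precipitate in acid, perhaps through subtle damage or aggregation with leftover host material. I could end up ranking solubility while believing I was ranking catalysis, and protein measurements on the neutral stocks would not warn me.

I will skip the heating block, bind each clarified lysate to a little nickel resin, and wash with neutral buffer. I will elute at pH 7.4 with about 240 mM imidazole and desalt into dilute neutral buffer so that imidazole cannot interfere. The enzymes will meet acid only when I assemble the wells, and I will measure the pH of a larger mock reaction.

The evidence for this problem is thin and comes from a different enzyme, so I will check mine. I will hold each variant at assay pH, concentration and temperature for the whole read time, centrifuge, and compare supernatant and pellet by SDS-PAGE. I will also confirm turnover of a known substrate. If heated samples pass too, I can use that shortcut later.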